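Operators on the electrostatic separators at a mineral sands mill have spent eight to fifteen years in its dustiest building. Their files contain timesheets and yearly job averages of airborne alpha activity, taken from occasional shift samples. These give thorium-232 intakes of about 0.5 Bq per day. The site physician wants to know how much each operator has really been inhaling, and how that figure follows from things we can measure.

Recorded intake multiplies group concentration by assumed breathing volume. Missed coarse dust, individual habits and heavy exertion can leave it severalfold low, so verify each and measure independently.

Every day's inhaled thorium dissolves slowly, and the contributions add. Daily urinary excretion is therefore U = B + I × f, where B is unexposed controls' excretion, I is intake in Bq/day, and f is ICRP-modelled Type S excretion for 1 Bq/day over that operator's service. Hence:

I = (U − B)/f.

Confirm detectability, measure repeated 24-hour urines by ICP-MS, and compare I with air estimates for the same years. Investigate persistent gaps before reassessing individuals.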